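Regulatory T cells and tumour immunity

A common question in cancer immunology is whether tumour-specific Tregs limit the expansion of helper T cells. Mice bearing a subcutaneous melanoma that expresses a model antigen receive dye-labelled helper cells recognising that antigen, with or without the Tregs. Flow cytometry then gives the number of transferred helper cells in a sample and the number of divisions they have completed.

A lymph node sample contains only the cells that have not yet left. Antigen-specific Tregs appear to retain divided responders besides restraining them, so one harvest may show more cells and greater dilution despite suppression. Therefore, measure absolute responder counts and dye profiles in draining node, spleen and tumour on consecutive days, initially days 3 to 5. A nodal surplus with deficits elsewhere suggests retention. Widespread deficits with less dilution and unchanged death support reduced proliferation. Evidence comes from one infection model, so establish tumour timing with a responder-only pilot.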